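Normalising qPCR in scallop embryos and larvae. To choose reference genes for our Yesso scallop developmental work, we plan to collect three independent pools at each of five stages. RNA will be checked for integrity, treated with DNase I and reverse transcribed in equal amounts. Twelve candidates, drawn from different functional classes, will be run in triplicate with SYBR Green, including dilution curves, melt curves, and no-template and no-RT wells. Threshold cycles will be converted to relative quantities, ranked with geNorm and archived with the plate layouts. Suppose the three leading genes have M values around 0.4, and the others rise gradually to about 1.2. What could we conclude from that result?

Let's trace one transcript from the pool to its score. Extraction loses some RNA, but we check integrity and load equal amounts. DNase and no-RT wells cover genomic DNA, melt curves cover stray products, and dilution curves give us efficiencies for converting cycles to quantities. geNorm then takes ratios between genes, so losses shared within a sample cancel. M is the average standard deviation of a gene's log2 ratios to the others, so 0.4 means roughly 1.3-fold variation.

What gets left behind is any change the genes share. Could our leaders simply be moving together? That would need three genes from different functional classes to follow much the same trajectory, which is possible but not the likeliest reading. Since we used equal RNA, we can see any substantial shared drift in their raw threshold cycles.

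Would another algorithm pick differently? With a gradual ranking, it might well swap neighbours. To change our decision, though, it would have to expose the leaders as unstable, and exchanging one good reference for another barely moves a three-gene average.

So we can conclude that these three are the most stable of our twelve and are suitable references for these five stages, comfortably meeting the usual 0.5 guideline. We would normalise to their geometric mean, using geNorm's pairwise variation, conventionally below about 0.15, to judge whether a fourth adds anything. Their exact order matters little, and other tissues or treatments would need their own validation.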